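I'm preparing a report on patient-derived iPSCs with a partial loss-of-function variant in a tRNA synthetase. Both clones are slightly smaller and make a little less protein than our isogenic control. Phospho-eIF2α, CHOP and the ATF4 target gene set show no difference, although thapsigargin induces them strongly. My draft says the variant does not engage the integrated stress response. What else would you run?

That sentence could dismiss a pathway that is mildly but continuously active. Cells living with a mutation can damp both phosphorylation and downstream transcription, and an acute thapsigargin challenge cannot tell you whether the remainder would be detectable.

Your priority is a readout of ATF4 translation. Introduce a red fluorophore preceded by ATF4's two upstream open reading frames, with GFP on a separate, identical promoter as the internal standard. Establish drug doses in your iPSCs, then compare vehicle with ISRIB in every line, trying 500 nM for 24 hours first.

Measure red/GFP per cell by flow, using roughly 5,000 cells per sample and four independent days. Scale each median to the same day's vehicle-treated control, and examine both channels individually. Next, express blue-tagged wild-type synthetase or the tag alone, and compare blue-positive cells.

You need an increase in both clones that ISRIB and the synthetase each reduce. ISRIB may lower the control too, so test the genotype-by-treatment interaction. The assay's detection limit is unknown, so word even a negative result cautiously.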